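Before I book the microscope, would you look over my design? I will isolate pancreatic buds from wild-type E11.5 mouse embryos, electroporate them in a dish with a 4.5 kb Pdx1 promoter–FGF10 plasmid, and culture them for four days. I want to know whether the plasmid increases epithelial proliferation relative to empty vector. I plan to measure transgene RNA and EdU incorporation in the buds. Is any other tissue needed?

The buds are all you need. In transgenic founder embryos, this promoter and cargo are also active in lung and disturb its development about half the time, which is why such embryos call for prenatal collection and sampling of all lobes. Your plasmid enters only after the pancreas has been isolated, so there is no lung to express it.

Distribute buds from each litter randomly between the FGF10 plasmid and empty vector, keeping DNA amount, pulse settings and medium the same. Culture them in separate wells so that secreted FGF10 cannot reach the controls.

Reserve some buds from each group for transgene-specific RT-PCR. Use DNase and no-RT reactions, because leftover plasmid can masquerade as transcript. Give the remaining buds identical EdU pulses, stain for an epithelial marker, and count the labeled fraction of epithelial cells without knowing the treatment. Calculate one value per bud and account for litter in the comparison.

Book the microscope and run the experiment with the empty-vector control you proposed.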